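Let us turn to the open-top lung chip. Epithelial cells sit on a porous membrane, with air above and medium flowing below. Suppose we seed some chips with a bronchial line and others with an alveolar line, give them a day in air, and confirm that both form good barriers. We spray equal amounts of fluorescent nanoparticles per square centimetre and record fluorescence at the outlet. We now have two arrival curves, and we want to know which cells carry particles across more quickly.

You will be tempted to pick the curve that rises first. But think about where a particle lands. It enters a film that the cells have been making since yesterday, and one line's film may be several times thicker. There the particle is more dilute and has farther to go. Your detector counts that travel time as though it belonged to the cells, however well you control the flow underneath.

So, before spraying, measure the film on matched spare chips with confocal depth scans. Add the depth of the spray, which in micrometres is ten times the deposited microlitres divided by the area in square centimetres. Ten times the dose in ng/cm², divided by total depth, gives your starting concentration in µg/mL.

Then stop some chips early and others late. Rinse the top twice, and assay the rinses, cells and collected outflow separately. Be suspicious if the thicker film holds particles longer while cumulative delivery eventually catches up.

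We have little direct proof that depth causes such lags, so test it. Change the depth, verify the barrier again, and watch whether the delay moves with it.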